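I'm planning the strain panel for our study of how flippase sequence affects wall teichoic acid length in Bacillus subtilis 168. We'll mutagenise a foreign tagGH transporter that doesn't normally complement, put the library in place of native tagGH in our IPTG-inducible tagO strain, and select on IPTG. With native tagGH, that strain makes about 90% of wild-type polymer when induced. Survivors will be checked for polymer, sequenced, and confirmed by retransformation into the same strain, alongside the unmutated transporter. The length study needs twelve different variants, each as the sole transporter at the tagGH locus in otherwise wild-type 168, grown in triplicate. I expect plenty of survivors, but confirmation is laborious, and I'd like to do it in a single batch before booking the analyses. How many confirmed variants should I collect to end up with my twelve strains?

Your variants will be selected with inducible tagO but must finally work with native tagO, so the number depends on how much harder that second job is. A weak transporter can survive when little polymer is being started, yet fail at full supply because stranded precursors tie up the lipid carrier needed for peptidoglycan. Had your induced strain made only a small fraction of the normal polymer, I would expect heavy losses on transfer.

Does 90% rule that out? It was measured with native TagGH, so it says little about the margin available to a poor transporter. If later steps limit how much polymer is made, quite different TagO activities could give almost the same output. Your variants will also have only just acquired their function, and selection asks merely that they survive. Many could sit barely above that threshold, where even a modest rise in supply would kill them.

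The polymer check and retransformation remove pathway shutdowns and outside suppressors, but establish rescue only with inducible tagO. There is a real risk that most confirmed variants will fail in wild-type 168.

I would collect about forty-eight distinct confirmed variants. That would leave about sixteen if only a third transferred, which is a planning allowance since the true fraction is unknown. Test each under native tagO, building the strain with an inducible spare copy of native tagGH and then withdrawing its inducer. Book the analyses once twelve still grow with that spare copy deleted.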